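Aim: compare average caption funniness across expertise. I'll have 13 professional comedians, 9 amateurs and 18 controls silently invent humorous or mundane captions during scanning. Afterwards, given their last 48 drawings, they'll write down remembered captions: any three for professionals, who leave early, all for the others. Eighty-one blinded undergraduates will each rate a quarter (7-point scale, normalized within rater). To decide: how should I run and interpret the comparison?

I should change the collection first, because as planned it can't show whether professionals are funnier on average. Everyone should report captions for drawings chosen by the same rule, such as three randomly selected humorous trials before the professionals leave, with forgotten captions recorded.

Given a free choice of three, professionals will probably offer their best or most memorable, while the others also report their flops. If about 24 trials are humorous, the best three would average roughly 1.6 within-person standard deviations above that person's mean. Even imperfect selection could create a sizeable advantage with no difference in ability. Blinding and normalizing the ratings can't undo it, and neither can randomly sampling three from everyone else.

With matched collection, I'll compare humorous captions in a mixed model, with group as a fixed effect and author, drawing, caption and rater as random effects.

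If collection can't change, I'll compare amateurs with controls on remembered captions, and describe the professionals' scores separately as a self-selected sample that probably overstates their average.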